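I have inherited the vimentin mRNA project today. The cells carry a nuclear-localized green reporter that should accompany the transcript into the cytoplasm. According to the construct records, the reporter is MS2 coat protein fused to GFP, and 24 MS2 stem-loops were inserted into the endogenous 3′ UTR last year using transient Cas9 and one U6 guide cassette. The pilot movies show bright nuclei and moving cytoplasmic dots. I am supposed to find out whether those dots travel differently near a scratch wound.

Does that single U6 cassette matter? It would if fluorescent dCas9 were doing the labeling. Each molecule would need a guide, and strong CMV expression could outrun the supply, leaving unloaded protein in nucleoli. In that case I would want three to six cassettes and preferably inducible dCas9.

Here, however, the guide finished its job when the knock-in was made. The coat protein binds the stem-loops directly, so there is no guide to run short. Bright nuclei are expected because the localization signal sends spare reporter there. I can proceed with ordinary MS2 tracking.

I will select cells with modest GFP expression so that the dots stand out, and use cells with reporter but no loops as the negative control. I will confirm the dots by smFISH against the vimentin coding region and compare RNA and protein levels with the parental line. Then I will film cells at the wound and far from it at the same frame rate, link spots into tracks, and compare displacement and directed runs per cell across independent dishes.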